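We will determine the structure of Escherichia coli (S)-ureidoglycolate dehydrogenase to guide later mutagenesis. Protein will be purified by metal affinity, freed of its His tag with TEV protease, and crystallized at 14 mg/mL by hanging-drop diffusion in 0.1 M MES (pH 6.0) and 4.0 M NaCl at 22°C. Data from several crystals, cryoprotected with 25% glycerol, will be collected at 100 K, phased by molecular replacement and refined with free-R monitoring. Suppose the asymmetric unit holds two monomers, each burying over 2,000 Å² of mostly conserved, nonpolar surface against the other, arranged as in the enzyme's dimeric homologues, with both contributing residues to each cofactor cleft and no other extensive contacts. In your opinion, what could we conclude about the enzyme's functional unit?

You could conclude with good confidence that the functional unit is a homodimer, with two cofactor clefts that each depend on both subunits.

Two monomers in an asymmetric unit would mean little by themselves, and it is reasonable to ask whether 4.0 M NaCl and 14 mg/mL protein pushed them together, since high salt favours hydrophobic association. For that explanation to hold, however, the interface should look like a packing contact. Such contacts typically bury a few hundred square ångströms per monomer, seldom much more than a thousand, and are no better conserved than the rest of the surface. Yours buries over 2,000 Å² of conserved, largely nonpolar surface, which would be costly to leave exposed even at physiological salt concentrations.

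The geometry is more persuasive still. Accidental packing is very unlikely to reproduce the arrangement of the dimeric homologues while also completing both cofactor clefts. An isolated monomer would lack part of its binding site, which ties dimerization directly to function. With no other extensive contacts, the crystal gives no reason to propose a tetramer or larger assembly, and the tag has been removed, so it cannot be mediating the pairing.

The dimer is therefore the right model for planning mutagenesis. Choose cleft residues from both chains, remembering that each substitution will appear in both sites, and preserve the nonpolar core of the interface unless your aim is to disrupt assembly.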